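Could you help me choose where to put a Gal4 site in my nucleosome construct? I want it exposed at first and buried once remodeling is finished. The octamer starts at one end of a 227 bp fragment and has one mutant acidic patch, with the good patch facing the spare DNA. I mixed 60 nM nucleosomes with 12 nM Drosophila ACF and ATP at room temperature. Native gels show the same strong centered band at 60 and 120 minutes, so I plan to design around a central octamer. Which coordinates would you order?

Hold the order until you know where the octamer ends up. ACF moves it toward the intact patch, so yours will probably continue through the center to the far end, and the band will drop again. That would change which DNA is buried.

Your matching lanes cannot exclude this. ACF binds as a dimer, so the fraction of nucleosomes carrying a pair is at most enzyme/(2 × nucleosomes), or one tenth in your mixture. Sliding should also slow as the DNA ahead shortens. Centering can therefore be quick while the remainder takes overnight to days.

1. Repeat your reaction, sampling at 0, 1, 4, 16 and 60 minutes, then at 4, 17, 48 and 90 hours. The late samples matter most.
2. Alongside it, run 100 nM ACF on 40 nM nucleosomes, adding 15- and 30-second points. Excess enzyme should reveal the destination much sooner.
3. Include symmetric wild-type nucleosomes, which should stay centered. Keep a no-ATP tube for all 90 hours to detect spontaneous sliding or disassembly.
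4. Express centered, end-positioned and free DNA bands as fractions of each lane. ATP-dependent free DNA or hexasomes may be real products, since sliding off an end appears to destabilize nucleosomes. Either could affect your Gal4 binding readout.
5. Accept an endpoint only when late samples several-fold apart in time agree and resemble the excess-enzyme result. If the concentrations disagree, suspect an unfinished reaction first. If movement stalls, add fresh ATP to one aliquot and fresh ACF to another. If bands keep changing, you know only the direction.
6. Map the product by histone-DNA cross-linking. Mobility cannot distinguish the ends, and the octamer may overshoot by a few dozen base pairs.

The multi-day timing rests on qualitative gels, so shorten later runs if your pilot allows it. Then place the site where the starting flank overlaps the mapped final footprint, and confirm positioning on the new construct.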